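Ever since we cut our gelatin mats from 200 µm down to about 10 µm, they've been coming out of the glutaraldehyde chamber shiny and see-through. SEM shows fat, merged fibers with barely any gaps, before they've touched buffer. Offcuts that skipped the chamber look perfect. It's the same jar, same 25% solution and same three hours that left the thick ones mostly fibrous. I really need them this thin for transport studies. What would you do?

I'd spin the gelatin onto a sacrificial backing of polyvinylpyrrolidone (PVP) fibers and shorten the exposure. Your 25% glutaraldehyde is mostly water, and gelatin fibers absorb that vapor and fuse before they are crosslinked. A 10 µm mat probably saturates much sooner than a thick one. The PVP collapses into a soluble film, apparently taking up moisture while the gelatin stays fibrous. How much it helps is uncertain, so include an unbacked control.

Spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol), then the gelatin on top. Dry overnight in a desiccator, frame to limit shrinkage, and expose pieces over 25% for 60, 90 and 120 minutes, expecting to need about 90. Keep the jar at a steady room temperature in the hood, with the mats well above the liquid, as condensation can also fuse them.

Judge fusion by SEM of the gelatin face, since a film underneath is normal. Air the brittle stacks, clamp them dry, dissolve the PVP in water, quench in 2 M glycine for four hours and wash. Choose the shortest exposure that keeps open pores in PBS at 37 °C for your experiment's duration. For SEM of wet samples, dehydrate through ethanol and critical point dry, because drying from water can itself merge fibers.

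If they all either fuse or dissolve, try 50% glutaraldehyde, which is less humid, or heat fresh unbacked mats under vacuum at about 140 °C for 24 to 48 hours before a brief vapor treatment. Alternatively, skip the vapor and backing and use about 50 mM EDC with 20 mM NHS in 95% ethanol overnight, which limits swelling.

Measure wet thickness and cell-free permeability before committing a batch, since even good fibers swell in buffer.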